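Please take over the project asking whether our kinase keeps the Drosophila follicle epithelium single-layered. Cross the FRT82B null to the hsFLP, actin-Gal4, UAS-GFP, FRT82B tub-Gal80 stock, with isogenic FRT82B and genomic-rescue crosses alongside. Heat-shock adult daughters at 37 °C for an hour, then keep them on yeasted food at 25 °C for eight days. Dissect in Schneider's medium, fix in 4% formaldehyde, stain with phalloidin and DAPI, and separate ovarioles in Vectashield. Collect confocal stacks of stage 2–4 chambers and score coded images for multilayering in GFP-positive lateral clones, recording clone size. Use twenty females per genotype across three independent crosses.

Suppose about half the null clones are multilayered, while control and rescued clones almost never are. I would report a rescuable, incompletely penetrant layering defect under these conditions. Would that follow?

For this reading to be wrong, something other than loss of the kinase would have to make null clones look layered while sparing both comparison groups. Geometry is one candidate, because young chambers are tightly curved, grazing sections can mimic stacked nuclei, and polar and stalk cells crowd their ends. You are scoring lateral clones in confocal stacks with cell outlines stained, which largely removes that ambiguity. Dissection damage is another, particularly if mutant tissue is fragile. However, damaged cells tend to lose GFP, so they would not masquerade as positively marked clones, and the ovarioles are separated after fixation.

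A second mutation on the same chromosome arm would become homozygous with the null, and the isogenic control would not expose it. The genomic rescue answers this, since restoring the kinase should not correct an unrelated lesion. Heat shock, Gal4 and GFP are shared across the genotypes and cannot readily explain the difference.

The figure of one half deserves the most thought, because clean controls cannot explain why some null clones look normal. Recently induced clones may retain kinase protein, while lingering Gal80 can hide mutant cells. After eight days on yeast at 25 °C, however, chambers carrying the initial transient clones should have moved well beyond stages 2–4. The clones you score should descend from stem cells, with repeated divisions diluting both proteins. Uneven driver expression could leave some mutant cells unmarked, but would not create layering among the marked ones. Clone size and stage may influence the frequency, and badly affected cells could be lost, but you record size and claim penetrance only under these conditions.

Yes, your conclusion would follow, and I would run the work as planned. I am fairly confident that the risk of an artefact producing this pattern is low, and that a rescuable, incompletely penetrant layering defect under these conditions is the right description.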